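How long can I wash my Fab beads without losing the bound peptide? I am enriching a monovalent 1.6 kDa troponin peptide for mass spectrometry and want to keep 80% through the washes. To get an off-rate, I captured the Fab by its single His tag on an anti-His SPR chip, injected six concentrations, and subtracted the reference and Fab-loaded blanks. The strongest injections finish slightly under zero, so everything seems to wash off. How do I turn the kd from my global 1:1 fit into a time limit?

Those tails under zero matter, because peptide leaving should only return you to baseline. Unless peptide is sticking to your reference, you are probably losing Fab. Binding can apparently dislodge singly His-tagged Fab, and blanks miss this because they contain no peptide. Losing 1% of your Fab cancels about 30% of the maximum peptide signal. A fit forced to zero should then overestimate kd, making you rush your washes.

Check the reference, then refit dissociation alone to R = A × exp(−kd × t) + offset, timing from the injection's end and letting the offset go negative. Your limit is t = −ln(0.8)/kd, or about 0.22/kd, assuming no rebinding and the same buffer and temperature.

As a cross-check, cut each association before any sag and fit R = Req × (1 − exp(−kobs × t)). Plotting kobs against concentration should give a line with an intercept near kd.

The mechanism is unproven and this fix is approximate. If kd rises with concentration or moves with the fitting window, remeasure using biotin capture before settling your protocol.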